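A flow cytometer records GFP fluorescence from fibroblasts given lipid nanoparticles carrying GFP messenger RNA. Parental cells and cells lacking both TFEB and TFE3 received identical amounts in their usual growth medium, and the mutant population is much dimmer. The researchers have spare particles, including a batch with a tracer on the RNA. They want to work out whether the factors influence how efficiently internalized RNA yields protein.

Consider how the signal arises. A concentration C applied for time t produces an internal load L = U(C, t). That load produces a response R = F(L). The cytometer therefore reports F(U(C, t)), and genotype could change either function.

For illustration, let both be linear at a fixed time, so that L = uC and R = sL. At equal concentrations, the mutant-to-parental ratio is:

R(mutant)/R(parent) = [u(mutant)/u(parent)] × [s(mutant)/s(parent)].

The question concerns s, but halving u would halve the signal just as halving s would. We cannot assume equal u, because fibroblasts lacking these factors can internalize less even when fed. Laboratories disagree on this deficit, so measure it in the cells at hand.

The uptake term cancels when loads are equal, which requires C(mutant) = C(parent) × u(parent)/u(mutant). Since real uptake may saturate, find those concentrations empirically.

1. Test a grid of doses and times with matched vehicle, going higher in the mutant. Sample early to limit the influence of degradation.
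2. Wash and calculate L as treated tracer content per milligram of protein minus the corresponding vehicle value. Verify by imaging that the tracer is internal.
3. Run a short dextran pulse alongside, using a pH-insensitive dye. Shared settings must keep parental cells unsaturated and mutants above background.
4. Choose concentration pairs giving equal L at several levels, with t fixed. Check vehicle toxicity and retain one equal-dose pair.
5. Measure L again with GFP, and fit R = genotype + L + genotype × L where loads overlap.

Coinciding curves suggest that U explains the dimness. Distinct curves support a change in F. If loads never overlap, F cannot be compared, so try another delivery route or load cells before acutely depleting the factors. Genetic rescue alone cannot decide the matter, because it may restore both functions.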